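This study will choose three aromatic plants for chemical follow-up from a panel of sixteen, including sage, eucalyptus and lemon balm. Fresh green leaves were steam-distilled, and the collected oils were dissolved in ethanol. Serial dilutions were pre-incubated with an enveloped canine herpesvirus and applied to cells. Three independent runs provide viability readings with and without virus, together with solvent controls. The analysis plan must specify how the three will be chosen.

Alcoholic extracts of green leaves usually contain pheophorbide A, a chlorophyll breakdown product so potent that traces can account for all their protection against an enveloped virus, even after dark incubation. For those samples, one quantifies the pigment, predicts its effect from a pure-compound curve in the same assay, and favors extracts that exceed the prediction. Laboratories have had mixed results, so readers with such extracts should confirm the pigment's potency under their own conditions.

Our samples, however, were collected by steam distillation. Pheophorbide A is not volatile and stays in the still with the spent leaves. Dissolving the distillate in ethanol cannot bring it back. We will therefore rank on measured protection in the usual way.

1. Confirm that infected and uninfected controls are well separated on each plate, and that ethanol at the matching concentration affects neither cells nor infection. Repeat any plate that fails.
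2. Calculate fractional protection as (treated infected signal − infected control signal) / (uninfected control signal − infected control signal).
3. Examine virus-free viability at each dose. Exclude toxic doses, since cell damage can conceal protection. Flag protection above 100%, which may reflect stimulated metabolism.
4. Estimate noise from the controls, using about ten percentage points as a provisional value.
5. Retain oils with a dose-dependent response that exceeds 80% protection and is clearly above zero plus noise across runs.
6. Order them by the lowest non-toxic dose giving that protection, and select the first three. If several remain fully protective at the lowest dose tested, extend the dilutions to separate them.
7. Fractionate the selected oils and retest both protection and viability. Compare the composition of active fractions with that of their inactive neighbors, then test candidate constituents in pure form before attributing the activity to any of them.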